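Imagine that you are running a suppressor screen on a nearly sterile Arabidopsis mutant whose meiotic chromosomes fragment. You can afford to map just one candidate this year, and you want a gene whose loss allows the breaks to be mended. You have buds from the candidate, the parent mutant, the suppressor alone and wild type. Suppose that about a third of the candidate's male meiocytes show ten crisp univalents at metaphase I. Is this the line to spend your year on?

Before you vote, think about mnd1 dmc1. In the anthers of that Arabidopsis double mutant, a sizeable minority of cells display just such univalents, and the remainder are less damaged than in mnd1. Nevertheless, hardly any cell gets through the second division without fragments. Choose by metaphase I, and you could spend a year mapping a mutation that mends very little.

We cannot assume that your candidate behaves the same way, so here is how you find out. Take the same plants and count the proportion of fragmented cells twice, first at metaphase I to anaphase I and then at anaphase II, when the sisters have actually parted. Look for chromatid links too. Do this with your three controls, remembering that lopsided numbers of whole chromosomes are not breaks. If the proportion climbs clearly, the first division was flattering your candidate.

And if anaphase II is clean? Make sure that breaks form, since a cell without them has nothing to mend. Commit your year to the line that makes breaks and still separates its sisters intact.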